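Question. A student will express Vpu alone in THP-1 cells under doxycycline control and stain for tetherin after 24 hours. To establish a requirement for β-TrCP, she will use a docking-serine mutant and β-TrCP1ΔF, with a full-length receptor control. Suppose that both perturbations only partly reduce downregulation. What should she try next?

Model answer. Both perturbations target one docking site. Because a disabled site can be lost to all its ligands, even complete inhibition would not identify the relevant one. Calling her result "partial ligase dependence" could thus exaggerate β-TrCP's contribution, and more ΔF would not help. Even with an inert full-length control, she has evidence only about the motif.

Laboratories disagree on the ligase requirement, so she should test it directly in her cells. She should knock out both paralogs, since persistence after knockdown would prove little, and add the receptor back. In each background, she should compare wild-type and mutant Vpu, normalised to uninduced cells. The mutant reveals how much activity is motif-independent. If wild type sinks to that level after knockout and recovers with add-back, the motif-dependent share requires the ligase.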